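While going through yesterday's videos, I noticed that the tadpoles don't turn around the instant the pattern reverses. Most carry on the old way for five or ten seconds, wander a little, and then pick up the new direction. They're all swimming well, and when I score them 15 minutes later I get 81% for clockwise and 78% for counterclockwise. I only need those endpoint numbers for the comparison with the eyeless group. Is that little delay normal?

Yes, that's normal. Tadpoles take a little while to respond to the new motion and reorient, and the water they've been stirring can briefly carry them the old way. Five or ten seconds won't affect a score taken 15 minutes later, and 81% and 78% show good, closely matched following in both directions.

Go ahead with the eyeless comparison using the same timing and scoring. Just remember that animals swimming at random will be going with the pattern about half the time, so expect around 50% of the eyeless swimmers to score as following.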